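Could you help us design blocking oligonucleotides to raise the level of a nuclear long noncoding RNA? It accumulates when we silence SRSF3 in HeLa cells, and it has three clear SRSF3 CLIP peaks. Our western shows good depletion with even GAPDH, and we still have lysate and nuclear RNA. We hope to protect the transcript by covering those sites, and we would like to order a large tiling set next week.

Hold the large order until you know whether the sites matter. Your knockdown probably also reduced NEXT, the exosome adaptor made of RBM7, ZCCHC8 and MTR4. If that is why the RNA accumulated, covering its SRSF3 sites may achieve nothing.

1. Run your saved lysates beside full, half and quarter loads of control. Probe for RBM7, ZCCHC8, MTR4, RRP40, SRSF3 and GAPDH. This matters most, because your present blot cannot show whether the machinery survived.

2. Assay a promoter upstream transcript in the nuclear RNA, and prepare an RRP40 knockdown as a positive control. A rise after SRSF3 silencing would suggest that decay is broadly weakened.

3. Mutate the three sites in an expressed copy, confirm that binding is lost, and compare its decay with the wild type in cells with normal SRSF3. Track nucleus and cytoplasm, since export may change too.

Order the set if the mutant is more stable. NEXT loss alone would not rule out your idea, because SRSF3 may also recruit the exosome, but the knockdown could overstate the gain you can expect.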